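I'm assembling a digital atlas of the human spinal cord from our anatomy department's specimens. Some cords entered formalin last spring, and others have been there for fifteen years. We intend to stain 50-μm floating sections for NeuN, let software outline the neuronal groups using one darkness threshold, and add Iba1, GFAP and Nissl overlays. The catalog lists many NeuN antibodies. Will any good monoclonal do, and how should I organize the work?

Monoclonals against NeuN are not interchangeable in tissue this old, and a poor choice could erase neuronal groups from your atlas. Order mouse Abcam ab104224, which can stain cortex kept in formalin for up to twenty years. Rabbit ab177487 is fine at around one year, but expect little from five onward.

That guidance comes from a small cortical evidence base, and not all laboratories agree. Try it on matching levels from your freshest and fifteen-year cords before committing.

Use 20 minutes of boiling-bath retrieval in pH 6.0 citrate (10 mM, with 0.05% Tween 20). Cool, quench, permeabilize and block, then allow 18 hours at room temperature in primary at 1:5,000. Follow with biotinylated anti-mouse IgG and avidin-biotin complex. Choose one nickel-DAB time, near ten minutes, that serves both cords. If Nissl shows neurons that NeuN misses only in the older cord, test a different antibody.

Inspect the software's outlines by eye, because a single threshold may drop faded cells. Build intensity overlays from cords of similar fixation duration. One brightness correction will not work when NeuN, Iba1 and Nissl grow paler but GFAP may grow darker.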